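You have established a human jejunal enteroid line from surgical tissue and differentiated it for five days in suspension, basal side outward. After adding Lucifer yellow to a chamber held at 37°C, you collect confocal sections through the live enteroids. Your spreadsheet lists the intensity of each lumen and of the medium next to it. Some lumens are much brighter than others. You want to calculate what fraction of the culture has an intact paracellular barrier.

Begin by treating each lumen as a reservoir with a supply and a drain. The supply is apical efflux, probably through BCRP, which can move Lucifer yellow inward in these cultures. The drain is the route between cells.

Define R as lumen intensity divided by adjacent bath intensity. For constant volume and bath concentration,

dR/dt = s − k(R − 1),

where s describes pumping and k describes leakiness. The familiar rule that bright means leaky assumes s = 0. With pumping, R settles at 1 + s/k, so the best-sealed enteroids can be the brightest. A snapshot cannot separate s from k. However, deliberately increasing k should collapse a sealed lumen's signal toward one. You therefore need to fill the reservoir, watch it hold, and open it.

1. Verify basal-out orientation using ZO-1 or actin. Record small, round, thin-walled forms separately as possibly immature.
2. Fill the lumens using 100 µM Lucifer yellow at 37°C for roughly half an hour, refining the time with a pilot series.
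3. Keep calcium in the medium and image around 40 enteroids repeatedly over 90 minutes. Taking the end of loading as zero, compute R(t)/R(0). It should stay near one.
4. Open the junctions with EDTA exceeding the total divalent cations. After 30 minutes, R itself should have dropped toward one.
5. Place your retention cutoff between the untreated and EDTA distributions. Report the fraction that filled, held and emptied as intact. List those that never filled as indeterminate, since weak pumping resembles leakage.

The equation also shows that supply can compensate for modest drainage. Check by removing bath dye and following background-corrected luminal signal as a fraction of its initial level.

This picture rests on sparse evidence, BCRP's involvement is inferred, and results elsewhere are inconsistent. Confirm accumulation in your line, and see whether the BCRP inhibitor Ko143 reduces it.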